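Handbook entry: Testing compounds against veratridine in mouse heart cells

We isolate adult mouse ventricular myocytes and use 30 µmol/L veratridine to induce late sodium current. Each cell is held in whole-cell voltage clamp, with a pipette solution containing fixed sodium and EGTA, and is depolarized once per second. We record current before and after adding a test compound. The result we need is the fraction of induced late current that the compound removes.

1. Keep the usual 30 µmol/L dose. Micromolar veratridine causes trouble in intact, paced myocytes, where longer depolarizations and accumulating sodium drive calcium overload. Those experiments need titration from about 20 nmol/L. Here the clamp fixes voltage, while the pipette dialyzes sodium and buffers calcium, so that amplification is absent. You need enough modified channels to give a measurable current.
2. Record baseline, then apply veratridine until the late current is steady. Keep the pulse rate constant, because modification depends on channel opening.
3. Add the compound with veratridine still present, then return to veratridine alone. Recovery of the current argues against rundown.
4. Finish with a fully blocking concentration of tetrodotoxin and subtract that trace, so that leak is excluded.
5. Average the current over the same late part of each pulse and subtract the baseline value to obtain the induced current. Report inhibition as 1 − (induced current with compound)/(induced current with veratridine alone).
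6. Measure peak current separately, because a compound may block both components.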